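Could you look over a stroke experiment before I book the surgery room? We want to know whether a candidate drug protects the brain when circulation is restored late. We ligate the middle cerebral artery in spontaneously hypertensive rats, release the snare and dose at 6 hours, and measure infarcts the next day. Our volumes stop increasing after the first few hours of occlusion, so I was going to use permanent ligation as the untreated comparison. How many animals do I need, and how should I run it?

The usual approach treats permanent occlusion as the worst possible outcome, but late reopening can produce a larger infarct. Your plateau marks the end of benefit from reflow, and harm can start hours afterward. Even where release at 2 to 4 hours matches permanent ligation, plan on roughly 1.5 times your permanent volume at 6 hours. A useful drug could look inactive or harmful in your design.

1. Above all, add a vehicle group released at 6 hours and judge the drug against it. Keep the permanent group to show what reopening itself does.

2. Pilot both controls. The expectation comes from limited work in hypertensive males, and findings elsewhere are mixed. Pilot any intermediate or later release time too, since the curve there is unknown.

3. Allow about 16 × (SD / difference)² + 1 rats per group for 80 percent power at a two-sided 5 percent level. Begin with an SD of 40 to 45 mm³ and revise it after the pilot. Using 45 to detect a 60 mm³ difference gives 10 per group, before exclusions.

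4. Watch the artery refill at release, and collect every brain 24 hours after occlusion began.

5. Give all groups the same anesthesia and access to food. Test glucose before release, because it climbs when fasted rats eat between operations.

6. Obtain infarct volume by summing (contralateral hemisphere area − surviving ipsilateral area) × slice thickness. Do not count on this edema correction to remove the overshoot.

7. Report swelling separately as the contralateral to ipsilateral hemisphere ratio, which drops below 1 with edema.

8. If released controls exceed permanent ones, see whether swelling also rose and whether shams are undamaged before suspecting the surgery. If they match, verify that the arteries reopened.

Restrict your conclusions to 24 hours. Some of the excess may be residual edema, and it need not mean greater lasting tissue loss.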